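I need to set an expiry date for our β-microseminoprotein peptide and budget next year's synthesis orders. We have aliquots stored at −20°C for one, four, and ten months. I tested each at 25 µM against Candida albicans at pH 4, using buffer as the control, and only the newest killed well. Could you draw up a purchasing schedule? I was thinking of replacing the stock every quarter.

Reassay every age with equimolar EDTA before fixing any schedule. Stored peptide can stop killing, probably because it picks up trace calcium, and chelation can revive it. Your current counts could have you replacing usable stock.

Premix to 25 µM each, run replicates against 25 µM EDTA alone, and calculate 100 × (1 − mixture colonies / EDTA colonies). Benchmark against fresh peptide of identical sequence, treated likewise.

Base orders on how long this recoverable activity lasts, rechecking periodically because no loss rate is established. Use the untreated results for expiry only if your experiments cannot tolerate EDTA.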